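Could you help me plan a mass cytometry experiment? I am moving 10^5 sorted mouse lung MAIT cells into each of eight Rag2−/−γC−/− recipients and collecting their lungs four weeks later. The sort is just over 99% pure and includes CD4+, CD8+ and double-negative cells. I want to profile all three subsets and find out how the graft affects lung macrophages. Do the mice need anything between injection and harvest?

In these hosts, trace conventional T cells can approach a tenth of the graft within two weeks, and brief, early depletion removes them while largely preserving eventual MAIT frequency and subset proportions. Carrying CD4 or CD8 need not mean lasting loss from an expanding population, so keep all three subsets in your analysis.

Inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and on day 5 or 6, then stop. Include antibody-only hosts for your macrophage readout. Evidence is limited, so first compare MAIT counts and subsets with untreated recipients.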